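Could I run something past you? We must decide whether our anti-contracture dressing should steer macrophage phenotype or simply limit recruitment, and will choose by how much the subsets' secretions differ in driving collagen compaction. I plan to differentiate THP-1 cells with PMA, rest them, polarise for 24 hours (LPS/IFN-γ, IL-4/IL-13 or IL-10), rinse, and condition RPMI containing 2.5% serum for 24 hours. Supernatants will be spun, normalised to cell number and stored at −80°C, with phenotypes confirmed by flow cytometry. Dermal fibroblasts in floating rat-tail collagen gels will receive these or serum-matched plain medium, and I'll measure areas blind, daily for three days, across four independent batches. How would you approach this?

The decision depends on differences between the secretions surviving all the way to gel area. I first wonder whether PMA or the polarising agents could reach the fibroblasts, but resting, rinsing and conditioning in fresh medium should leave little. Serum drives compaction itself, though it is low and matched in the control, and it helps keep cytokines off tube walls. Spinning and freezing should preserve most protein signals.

But are the distinguishing signals still being released when you collect? The rinse discards everything secreted during polarisation along with the agents. Macrophages answer LPS with a burst of TNF-α and IL-1β within hours, and output then subsides, especially once the stimulus is gone. Your M1 supernatant, covering hours 24 to 48, may therefore lack much of what sets it apart, while factors that all three subsets release steadily remain. Surface markers can outlast secretion, so flow cytometry would not warn you. All three media could then differ from plain medium yet resemble one another, wrongly pointing you towards limiting recruitment. How much is lost in your cultures needs measuring, and simply collecting earlier is not enough, because the agents in that medium can act on fibroblasts directly.

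I would make two additions. First, polarise in 2.5% serum, save the 0–24 hour medium, and test it on gels beside the post-rinse medium. Second, incubate each set of polarising agents without cells for 24 hours as its matched control. Compare the subsets by what their early media do beyond those controls, and favour limiting recruitment only if they look alike in both collections.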